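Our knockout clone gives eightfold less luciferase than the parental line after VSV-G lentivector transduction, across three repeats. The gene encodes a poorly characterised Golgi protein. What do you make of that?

The difference sounds reproducible, but with one clone my first suspicion is clonal variation, since three repeats don't show that the gene is responsible. Re-express a guide-resistant cDNA, and test two more independent knockouts or a fresh knockout pool alongside control clones. Rescue plus agreement between knockouts would be convincing. If both fail, I'd put it down to the clone.

If it is the gene, the best bet is reduced entry. A Golgi defect could impair glycosylation or surface delivery of LDLR and related VSV-G receptors, or disturb endosomal function. Stain for surface LDLR, and compare the same vector core carrying an unrelated envelope, such as amphotropic MLV. A defect confined to VSV-G points to entry, while an equal drop suggests a shared or later step.

The other possibility is less light for the same transduction, because the clone grows slowly or expresses the reporter poorly. Normalise to viable cell number at readout, and transfect the reporter plasmid or mRNA as a comparison. If your luciferase is secreted, as Gaussia is, check lysate as well as medium, because a Golgi defect could simply block its release.

I'd start the rescue now and meanwhile titrate a GFP vector by flow, staying below about 30% positive. Fewer green cells suggests reduced transduction, whereas equally many but dimmer cells suggests reduced expression.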